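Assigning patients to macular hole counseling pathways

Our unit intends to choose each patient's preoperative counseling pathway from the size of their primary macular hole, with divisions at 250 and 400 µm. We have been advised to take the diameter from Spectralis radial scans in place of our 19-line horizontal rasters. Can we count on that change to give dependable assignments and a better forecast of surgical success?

Radial scans remove the raster's average shortfall of about 50 µm relative to radial sizing, so expect about one assignment in five to change. They have not been shown to forecast surgical success better or to be nearer true size, and their repeatability is broadly similar.

1. Acquire 24 radial sections, centered manually on the hole. This addresses both suspected causes of low raster readings, which are missing the long axis and missing the center.
2. Select the section where the hole is widest, because minimum linear diameter is defined within that meridian.
3. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum, so that the calipers span the hole's own walls.
4. Refer borderline values to an experienced reader, since readers can differ by up to about 60 to 80 µm.
5. Log the mode with the number, because the two patterns are not interchangeable.
6. Use a horizontal reading when quoting success rates or following guidelines derived from horizontal scans, so that the sizes match. Otherwise, assign the pathway from the radial diameter.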